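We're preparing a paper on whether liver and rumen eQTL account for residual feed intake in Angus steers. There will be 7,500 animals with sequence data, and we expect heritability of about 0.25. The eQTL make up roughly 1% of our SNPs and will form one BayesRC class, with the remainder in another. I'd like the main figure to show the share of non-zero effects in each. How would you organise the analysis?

Before interpreting that figure, make the same one for simulated traits whose causal variants are all eQTL. Use your 7,500 steers' genotypes and your heritability, generate several traits spanning believable numbers and sizes of effects, and fit them exactly as you fit feed intake.

You need this reference because a flawless annotation can look poor. With simulated cattle data at heritabilities like yours, it can receive a third or fewer of BayesRC's effects, while two to three thousand land outside, almost all in the smallest component.

For every fit, tabulate mean counts by class and component and calculate non-zero effects per SNP. Those rates can reveal eQTL enrichment while understating its strength. Then run further simulations with progressively more causal variants outside the eQTL, and show all that match your data in the figure.

Should feed intake give many more outside effects than the eQTL-only traits, describe the difference as possible signal beyond the eQTL. Should it give a comparable number, claim neither additional signal nor that eQTL explain the whole trait.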